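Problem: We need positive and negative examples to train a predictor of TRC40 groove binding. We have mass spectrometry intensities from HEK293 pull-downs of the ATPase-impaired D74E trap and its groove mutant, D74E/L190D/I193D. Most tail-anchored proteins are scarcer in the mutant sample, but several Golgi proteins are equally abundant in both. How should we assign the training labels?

Hold the unchanged proteins out of the negative set. L190D/I193D can alter the groove's selectivity without abolishing binding. It loses ordinary clients but retains golgins with a central transmembrane histidine, such as golgin-84, CASP and giantin. Labeling everything retained as negative could teach your predictor to reject real clients.

1. Annotate each transmembrane segment. Mean Kyte–Doolittle hydropathy near or above 2.05 favors trapping, with exceptions. Separately, flag central histidines as predicting retention. Backup targeting routes are no guide, since Sec61β has them and still needs the groove to be trapped.

2. Repeat the pull-down with empty vector, wild type, both existing baits and the opposite-charge mutant D74E/L190K/I193K. Use ultracentrifuged cytosol without detergent or crosslinker.

3. Divide client signal by bait signal, then by the same ratio for D74E. Keep gains as well as losses. Confirm by blotting, because a true client may differ only about twofold by mass spectrometry.

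4. Label proteins recovered above the empty-vector background using both mutants. Loss with aspartates supports a positive label. Retention with aspartates but loss with lysines suggests a charge-sensitive positive. Retention with both suggests another binding mode, possibly chaperoning, so keep those in a separate class. Leave retained proteins unlabeled until the lysine result is available.

5. Check doubtful labels by immunofluorescence. Trapped clients become diffuse, and digitonin washout shows whether that pool is cytosolic.

6. Deplete TRC40 and WRB together and measure client levels. Store this as a separate label for pathway dependence. Trapping without a decrease suggests backup routes, while a decrease without trapping may reflect indirect effects or scarce precursor.

The aspartates may form a negative patch that accommodates histidine, but that idea rests on a few related golgins. Mutate the histidine before treating it as a causal feature, and do not assume that lysine or arginine in a client behaves alike.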